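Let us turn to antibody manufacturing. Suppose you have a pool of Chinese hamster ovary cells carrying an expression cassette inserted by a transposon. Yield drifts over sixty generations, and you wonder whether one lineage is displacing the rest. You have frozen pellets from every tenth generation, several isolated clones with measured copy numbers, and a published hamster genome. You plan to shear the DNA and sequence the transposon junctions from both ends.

You might keep only reads that match the genome at 95% identity. But every read from one insertion shares its flank. If your cells differ from the reference there, you can discard an entire lineage, even the winner.

So align with BWA-MEM without that cutoff. Demand three exactly matching genomic bases at the junction, at least 60 aligned bases, and high mapping quality in repeats. Set ambiguous hits aside, and merge positions within about seven bases.

Next, think about counting. A large clone exhausts the possible shear lengths, and statistical correction may not recover its size. Put a unique molecular identifier in your linker, and divide each site's distinct identifiers by the sum across sites. Even raw reads can come closer for a dominant clone, although PCR may bias them.

These failures are documented in just one cell line, so check yours. A clone with four copies should show four sites near 25% each. Dilute a single-copy clone into polyclonal DNA, including 50% and 75%, choose the settings with the lowest mean squared error, and inspect every clone for dropout.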